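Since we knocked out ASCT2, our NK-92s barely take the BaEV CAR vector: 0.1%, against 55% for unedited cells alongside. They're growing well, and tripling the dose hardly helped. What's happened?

You've most likely knocked out the vector's way in. ASCT2 is BaEV's main receptor, and although ASCT1 is listed as an alternative, the human form lets very little vector in, even when well expressed. The 55% control shows the vector is fine, but its effective titre can be around a thousandfold lower without ASCT2, so a higher dose or spinoculation is unlikely to close the gap.

The simplest fix is to reverse the order. Transduce unedited NK-92s, sort the CAR-positive cells, then knock out ASCT2 with Cas9 RNP. You could start with the 55% population if you still have it, which also gives you a matched CAR-positive control.

To keep your existing knockout, electroporate ASCT2 mRNA and transduce about 12 to 24 hours later, alongside mock-electroporated cells. Rescue would also confirm the cause. Make the mRNA guide-resistant if Cas9 is still present, and check that the protein has gone before your assays.

Otherwise, try VSV-G, which is less efficient in NK cells. Use concentrated vector at an MOI of 10 to 20, with spinoculation and a few micromolar BX795, then sort. Electroporating a piggyBac or Sleeping Beauty CAR avoids receptors altogether. Don't switch to RD114, as it also depends on ASCT2.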